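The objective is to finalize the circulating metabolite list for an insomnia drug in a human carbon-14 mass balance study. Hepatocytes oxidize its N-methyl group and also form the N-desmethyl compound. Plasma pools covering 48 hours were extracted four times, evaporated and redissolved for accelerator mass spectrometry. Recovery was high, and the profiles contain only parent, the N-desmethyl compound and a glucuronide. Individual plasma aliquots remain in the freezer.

Oxidation of the N-methyl group gives an N-hydroxymethyl metabolite, which this long workup could convert to the N-desmethyl compound without losing label. Precedent is limited, so we will check directly. Unused aliquots spanning 48 hours will receive one cold protein precipitation, no evaporation and immediate high-resolution LC-MS beside the existing extracts. We will seek parent plus 15.995 Da, confirming retention and fragments. If only fresh aliquots contain it, we will list it as circulating but unquantified and treat the N-desmethyl abundance as a possible sum. Meanwhile, it remains "not detected in processed extracts."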